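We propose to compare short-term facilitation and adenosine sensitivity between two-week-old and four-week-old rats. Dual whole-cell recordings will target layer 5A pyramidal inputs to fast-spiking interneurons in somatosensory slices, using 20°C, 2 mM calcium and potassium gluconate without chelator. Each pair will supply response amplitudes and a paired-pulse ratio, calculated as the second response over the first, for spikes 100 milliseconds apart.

Transmitter release at this rat connection climbs during paired recording, nearly doubling responses within 20–30 minutes and lowering the paired-pulse ratio. Late sweeps would therefore understate facilitation, while an early baseline would understate inhibition by adenosine.

Facilitation will be estimated only from the ten minutes following presynaptic break-in. Stimulation will continue through minute 30, after which 50–100 sweeps, verified as level, will provide the reference for adenosine. Untreated pairs will document the time course at each age. All age and treatment comparisons will use matching time windows and stimulation histories.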